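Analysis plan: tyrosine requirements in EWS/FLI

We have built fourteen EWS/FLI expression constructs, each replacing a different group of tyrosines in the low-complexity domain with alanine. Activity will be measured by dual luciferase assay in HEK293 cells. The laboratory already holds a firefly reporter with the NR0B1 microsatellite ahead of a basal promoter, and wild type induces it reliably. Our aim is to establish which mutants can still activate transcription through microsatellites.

A mutant can look nearly dead on an isolated repeat yet match wild type on the native promoter, and a good wild-type control will not reveal this. All fourteen will therefore be tested from the outset on both the existing reporter and about 1.6 kb of native NR0B1 promoter, containing the same repeat allele and the transcription start site, in a promoterless vector. We will include repeat-free versions, wild type, empty vector and an EWS-domain deletion, and confirm comparable protein levels.

For each reporter, F is firefly/Renilla divided by the empty-vector ratio. Relative activity is (F_mutant − 1)/(F_wild-type − 1). Deletion-control replicates will define the inactive range, and reporters will never be averaged.

Mutants will be called active if they work on both, context-dependent on one, and inactive in these assays on neither. Microsatellite attribution requires reduced induction without the repeat.

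Because native-promoter activity can overstate function, representatives of every class will undergo knockdown and rescue in Ewing sarcoma cells, with RNA sequencing against wild-type rescue and separate colony assays. How often the reporters disagree is unknown.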